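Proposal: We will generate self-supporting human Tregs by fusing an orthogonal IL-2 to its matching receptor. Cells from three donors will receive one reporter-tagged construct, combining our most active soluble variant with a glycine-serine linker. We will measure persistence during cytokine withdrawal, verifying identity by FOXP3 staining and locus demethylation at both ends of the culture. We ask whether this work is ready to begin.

Review: Overgrowth by conventional T cells is the standard objection, but your identity checks would reveal it.

My reservation is that one candidate, picked for its activity when unattached, will spend its whole life fastened to its target. Continuous close contact can favor binding without giving a durable signal, probably because firmly engaged receptors are discarded early. If your variant behaves that way, all three donors could give negative results, and you would underestimate what tethering can do.

In mouse Tregs, an attenuated ligand can sustain a fusion's signaling while a potent one stays near starvation levels. That evidence is slim, and for human cells it is only a suspicion, which needs its own screen. Before committing, cross strong and weak selective variants with glycine-serine and CD25-derived linkers spanning your modeled distance. Compare early and day-three phospho-STAT5 with starved and fed controls. Advance whichever pairing gives the greatest reporter enrichment from day one to day five, corroborated by Bcl-2 and dye dilution.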